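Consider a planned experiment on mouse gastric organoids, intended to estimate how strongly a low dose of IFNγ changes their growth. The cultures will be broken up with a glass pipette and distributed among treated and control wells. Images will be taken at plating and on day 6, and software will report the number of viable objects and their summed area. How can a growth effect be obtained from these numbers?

Most people would put IFNγ in the plating medium and divide the final treated area by the control area. To see what that ratio contains, follow a well from the start.

The well receives F fragments. A fraction p become viable organoids, and these reach a mean area a. The summed area is therefore

A = F × p × a.

Writing t for treated and v for vehicle, and correcting for the number seeded, gives

R = (At/Ft) / (Av/Fv) = (pt/pv) × (at/av).

Only the last factor describes growth, so R measures growth only when pt equals pv. As a matter of arithmetic, halving the fraction that establish gives the same R as halving the size of every organoid.

Any treatment present at seeding has the chance to alter p. In mechanically passaged mouse small-intestinal organoids, an otherwise tolerated dose of IFNγ can lower it when added within five minutes, for reasons that remain unclear. Waiting 90 minutes avoids that loss at 0.25 ng/mL. For gastric cultures the loss is a possibility, and the same interval cannot be presumed sufficient.

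The design follows from giving both groups the same start.

1. Seed all wells from one suspension in normal medium, and record F.
2. Wait a fixed 24 hours, a cheap default though no guarantee, and add IFNγ or vehicle.
3. On day 6, count the viable organoids, N. Calculate p = N/F and a = A/N.
4. Compare p between groups before interpreting a.

If the conclusion depends on timing, also give triplicate wells IFNγ or vehicle within five minutes or after 90 minutes. A fall in p with immediate dosing alone supports keeping the delay. A fall at both times calls for trying 24 hours with less cytokine.

In the main experiment, lower the dose if p still falls. If p is comparable, report at/av as the effect on growth.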